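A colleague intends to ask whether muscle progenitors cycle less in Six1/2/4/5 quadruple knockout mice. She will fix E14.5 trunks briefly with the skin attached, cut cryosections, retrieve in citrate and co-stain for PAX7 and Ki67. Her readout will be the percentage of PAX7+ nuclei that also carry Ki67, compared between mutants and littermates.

The weak point is the denominator. In this mutant, citrate can overlook PAX7+ cells that cold acetone exposes, however good the littermates look. That is a practical observation awaiting rigorous confirmation, but any cells she misses may cycle differently from those she sees, which would bias her percentage.

She should match dissection, skin handling and fixation across genotypes, then try three pretreatments on consecutive sections: her citrate step, acetone at −20°C for 10 minutes with 10 minutes of air-drying, and both. Each needs a no-primary control. She is looking for PAX7+ nuclei that neither citrate alone nor that control shows. She should also confirm that Ki67 stains properly under the preferred condition.

Because the mutant pool is severely depleted anyway, she will need plenty of sections. A blank one gives no percentage, and it shows that progenitors are absent only if an independent marker concurs.

I recommend running this pilot first. If an acetone condition adds cells, she should use it for both genotypes, and otherwise proceed with citrate.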